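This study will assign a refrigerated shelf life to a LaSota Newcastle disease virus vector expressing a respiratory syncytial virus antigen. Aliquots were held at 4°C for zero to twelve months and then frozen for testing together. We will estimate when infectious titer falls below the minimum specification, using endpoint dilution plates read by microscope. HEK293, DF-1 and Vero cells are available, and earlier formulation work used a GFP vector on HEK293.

All titers will come from adherent Vero cells in serum-free VP-SFM with glutamine and 1 µg/mL TPCK-trypsin. Wells will be read on days 4 and 7 and scored positive for aggregates or monolayer disruption absent from trypsin-matched mocks.

The earlier GFP work does not qualify HEK293, where a vaccine construct may cause only isolated rounding. DF-1 may show no change. With eight replicates and tenfold steps, each overlooked well removes 0.125 log10. Even a constant underestimate would bring the decay line to the specification early and shorten the assigned shelf life.

Because evidence across constructs is sparse, we will first compare cells and media on triplicate plates of this vaccine, requiring clear damage and healthy mocks and preferring the highest titer.

Day 7 log10(TCID50/mL) will equal x + d(S − 0.5) − log10(V), where x is the log10 reciprocal of the last fully positive dilution, d the log10 step, S the positive fractions summed from that dilution inclusive, and V the inoculum in mL. We will regress this on storage time and report when the lower 95% confidence bound reaches the specification.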